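Rich agar can yield almost no colonies from an ampicillin-treated culture whose survivors still regrow in their original minimal medium. Possibly their damaged walls cannot tolerate the transfer. A colony demands both survival and the ability to withstand plating.

Similarly, young adult worms expressing APOE4 can fail to lay eggs while the responsible neurons remain present and unbroken. Their axons develop kinks, for unknown reasons, which a tally of breaks ignores. Both scores undercount because they demand something beyond the property under study.

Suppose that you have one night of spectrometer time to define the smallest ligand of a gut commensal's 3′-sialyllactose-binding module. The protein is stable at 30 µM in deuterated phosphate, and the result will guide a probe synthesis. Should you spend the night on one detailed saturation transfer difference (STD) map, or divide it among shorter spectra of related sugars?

The map also makes an additional demand. A contacting residue must place a resolved, nonexchangeable proton near the protein. Galactose held through O4 and C6 can fail that test, as survivors fail on agar and kinked axons fail to count as broken. Longer acquisition will not reveal its hydrogen bonds, and the probe could end up one sugar short.

Seeing only sialic acid does not show that it binds alone, since silent galactose can provide about 30% of the interface. Divide the night.

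1. Prepare 3′-sialyllactose, 6′-sialyllactose and 2-O-methyl-α-Neu5Ac separately, each at 2 mM with 30 µM protein.
2. Acquire at 286 K with 2 s saturation, listing overlapped protons as undetermined.
3. If all bind, accept sialic acid as sufficient. If only the parent binds, retain galactose and the α2,3 linkage.
4. Confirm by competition or affinity measurement before ordering the synthesis.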